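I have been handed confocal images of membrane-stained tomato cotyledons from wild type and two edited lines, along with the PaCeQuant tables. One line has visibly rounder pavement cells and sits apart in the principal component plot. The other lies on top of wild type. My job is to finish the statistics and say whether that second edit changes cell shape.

My first thought is to test circularity directly, but that would reuse the cells the software managed to outline. Large, deeply lobed cells can fail segmentation, which would pull a more-lobed line toward wild type in any test. The round line only proves that I can see lobes being lost.

So I need cells the program did not choose. After counting missed and split cells on overlays, I'll hide the genotypes, draw a diagonal across each image and trace every complete, in-focus cell touching it in ImageJ. I'll aim for 60 to 100 cells from at least seven plants per line, in each of two or three replicates.

I'll record area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Diagonals favor big cells, so I'll compare detected with missed cells within my tracings. If detection depends on shape, or the methods give different plant-level effects, I'll use the tracings.

Evidence for this bias is thin and comes from Arabidopsis, so tomato needs its own check. I'll write "unchanged" only if the traced confidence interval excludes a meaningful difference.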